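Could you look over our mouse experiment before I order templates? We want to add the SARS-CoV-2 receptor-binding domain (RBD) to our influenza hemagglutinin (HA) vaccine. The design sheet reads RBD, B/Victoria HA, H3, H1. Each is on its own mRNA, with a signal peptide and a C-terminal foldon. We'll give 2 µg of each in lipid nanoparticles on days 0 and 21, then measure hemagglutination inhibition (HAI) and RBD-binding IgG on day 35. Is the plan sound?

Yes, it is. The time to worry about antigen order is when several antigens share one foldon-linked protein chain. There, placing something ahead of B HA can reduce mouse HAI titers against B and sometimes a neighboring HA. Your four antigens each have their own mRNA and signal peptide, so nothing is fused ahead of B HA, and the order on your sheet has no bearing on the proteins. A C-terminal foldon on a single ectodomain is the conventional design.

I would run it as an ordinary mixture experiment.

1. Verify the templates, and check each transcript for integrity. Transfect cells with each one to confirm that its protein is secreted.

2. Formulate the RNAs, and measure particle size, encapsulation and RNA concentration so that each animal gets the intended amounts.

3. Randomize mice among the full mixture, the three HAs alone, the RBD alone and a buffer control. Hold each included mRNA at 2 µg. You can match total RNA and lipid across the vaccine groups with an irrelevant mRNA. Choose group sizes from your usual titer variation and the smallest difference you care about.

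4. Collect baseline sera, then prime, boost and bleed on the days you propose.

5. Treat the HAI aliquots with receptor-destroying enzyme and heat-inactivate them. Test twofold dilutions against each strain, using four hemagglutinating units per well and the usual serum and red cell controls. Measure RBD-binding IgG by ELISA.

6. Analyze log titers, and report geometric means and between-group ratios with confidence intervals for each antigen. Describe the ELISA result as antibody binding, since it does not demonstrate protection.

You have no need for rearranged constructs or extra groups to compare orders. Go ahead and order the four templates as designed.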